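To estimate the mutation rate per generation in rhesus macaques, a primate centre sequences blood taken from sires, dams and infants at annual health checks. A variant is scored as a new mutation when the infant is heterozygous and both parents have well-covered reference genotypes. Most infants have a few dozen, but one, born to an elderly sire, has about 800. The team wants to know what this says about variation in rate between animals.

Begin with what is counted: alleles missing from parental blood. Suppose a fraction f of the sire's blood cells has deleted a segment he transmitted. At his heterozygous sites, the transmitted allele's expected read share is (1 − f)/(2 − f), which approaches zero as the clone takes over. The surviving copy can still satisfy depth filters.

Hence, calls = true mutations + inherited variants hidden within that segment.

The second term is confined to where he has lost heterozygosity. So map the calls, test both parents' heterozygosity under any cluster, and mask a confirmed region. Only the remainder informs the germline rate.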